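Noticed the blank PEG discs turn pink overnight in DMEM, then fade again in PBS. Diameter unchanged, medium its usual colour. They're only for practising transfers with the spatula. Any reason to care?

No, that's just phenol red from the DMEM diffusing into the gel and washing back out in PBS. You can keep practising with them, and leave them pink if that makes them easier to see.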